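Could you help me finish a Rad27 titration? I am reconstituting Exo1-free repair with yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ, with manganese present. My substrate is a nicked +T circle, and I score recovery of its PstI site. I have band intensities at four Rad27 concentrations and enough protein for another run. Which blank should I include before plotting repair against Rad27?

Most people would first leave out Msh2-Msh6 and subtract that lane. Here, that can mislead you in both directions.

It misses false product. PstI nicks the insertion-free strand of unrepaired +T DNA, so a nearby Mlh1-Pms1 incision opposite it releases fragments without synthesis. Without Msh2-Msh6, those incisions should disappear.

It can also exaggerate background, because Msh2-Msh6 can restrain polymerase δ strand displacement. With abundant Rad27, that blank may even exceed your complete reaction.

Set up these tubes instead:

1. At each Rad27 concentration, pair the complete reaction with one lacking only polymerase. Keep Msh2-Msh6, all other proteins, nucleotides and metals identical.
2. Digest with PstI and your linearizing enzyme, then calculate 100 × fragments / (fragments + full-length linear DNA).
3. Plot complete minus polymerase-free as approximate synthesis-dependent repair, showing both raw curves.
4. Repeat with Msh2-Msh6(F337A). It is defective in mispair binding but still restrains displacement, so mispair-dependent repair should drop out.
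5. Confirm once that endonuclease-dead Mlh1-Pms1 removes the polymerase-free signal.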